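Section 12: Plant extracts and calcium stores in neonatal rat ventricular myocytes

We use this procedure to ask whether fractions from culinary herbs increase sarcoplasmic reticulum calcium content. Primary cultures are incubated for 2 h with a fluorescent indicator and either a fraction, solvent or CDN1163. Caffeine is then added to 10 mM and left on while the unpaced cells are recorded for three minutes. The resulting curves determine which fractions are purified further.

1. Define the solvent wells' mean rise above baseline as 100%. CDN1163 is a doubtful benchmark because, in HL-1 cells, it can slow recovery over tenfold, which may exaggerate its peak.
2. Time each well's decline from peak to half height. Greater loading alone should scarcely alter this, so slowing suggests a separate action, perhaps on Na⁺/Ca²⁺ exchange.
3. Compare these times across CDN1163 doses, since its behavior in rat cells needs verifying.
4. Advance fractions giving taller peaks with solvent-like recovery. Flag slow ones, whose signal may partly reflect poor calcium removal.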